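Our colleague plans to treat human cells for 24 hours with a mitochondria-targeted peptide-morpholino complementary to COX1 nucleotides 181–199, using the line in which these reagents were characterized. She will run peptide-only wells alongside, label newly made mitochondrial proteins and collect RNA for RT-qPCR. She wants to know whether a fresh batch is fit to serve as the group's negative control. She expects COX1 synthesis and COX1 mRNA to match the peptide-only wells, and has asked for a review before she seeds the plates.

Her expectation is right. The case that needs care in this line is a translation-blocking conjugate against the 5′ end of COX1, which also rapidly depletes the mRNA. Anyone who assumes constant RNA with that reagent can mistake the loss for toxicity or exaggerate a defect in ribosome loading.

Her conjugate binds nucleotides 181–199, well downstream of the silencing window at 1–42. In these cells it spares both translation and the transcript. Whether the loss with a 5′ conjugate comes from impaired translation or from occupying that end is unsettled, but her reagent does neither.

She can follow her routine as written:

1. Set up replicate wells with 2 µM conjugate or peptide alone, giving each 2 µM Endo-Porter so that delivery conditions match.
2. At 24 hours, label one set with [35S]methionine under emetine, which suppresses cytosolic translation. Compare the COX1 band between treatments at equal loading.
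3. Extract RNA from the parallel set and treat it with DNase, so that mitochondrial DNA is not counted as transcript.
4. Run RT-qPCR with COX1 primers that avoid the binding site, using nuclear and untargeted mitochondrial references.
5. Accept the batch if synthesis and mRNA match peptide alone within ordinary replicate variation. If either clearly falls, hold the batch and check its identity, the dose and the health of the cells.

She has no need for a ribosome inhibitor arm. The effects of those drugs on COX1 mRNA differ between labs, so she should test one in her own cells before ever adopting it as a control, but it would contribute nothing to this batch check.

The plan is approved without changes, and she should seed the plates.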